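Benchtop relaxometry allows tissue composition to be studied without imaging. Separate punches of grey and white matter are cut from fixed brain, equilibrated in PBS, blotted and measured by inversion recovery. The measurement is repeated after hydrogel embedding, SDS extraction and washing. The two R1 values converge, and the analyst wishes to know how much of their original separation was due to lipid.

Convergence reflects water uptake as well as extraction, since a cleared punch may occupy up to about three times its former volume. Record each punch's volume at every stage. After the PBS reading, equilibrate it in 47.5% 2,2′-thiodiethanol, confirm that it has regained roughly its initial size, and remeasure. Quote 1 − ΔR1(after)/ΔR1(before) for both liquids, where ΔR1 is white minus grey. The gap may partly reopen, although this is poorly established. Measure a solvent blank too, because thiodiethanol contributes signal and changes relaxation, so neither figure represents lipid alone.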